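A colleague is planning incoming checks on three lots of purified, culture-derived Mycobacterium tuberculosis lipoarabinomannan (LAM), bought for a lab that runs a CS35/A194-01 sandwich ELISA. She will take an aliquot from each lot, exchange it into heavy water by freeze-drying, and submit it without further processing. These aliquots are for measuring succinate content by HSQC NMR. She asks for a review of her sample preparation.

Most people would simply dissolve the LAM as it arrives, just as she proposes. That habit deserves a second look when the material is headed for the CS35/A194-01 sandwich in buffer. There, native LAM takes roughly 8 to 10 times the concentration to reach saturation, and deacylation in 0.25 N NaOH is the default preparation.

Her aliquots are headed for the spectrometer, though, and the quantity she wants is succinate content. Succinate is attached to LAM through ester bonds, which base cleaves. Treating and desalting these samples would discard what she means to measure and erase any real differences in succinate among the lots. NMR also involves no antibody binding, so she loses nothing by leaving the esters in place.

Her preparation is correct for its purpose. She should keep all three aliquots native, exchange them into heavy water, and record the spectra under identical conditions. The plan is approved as written.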